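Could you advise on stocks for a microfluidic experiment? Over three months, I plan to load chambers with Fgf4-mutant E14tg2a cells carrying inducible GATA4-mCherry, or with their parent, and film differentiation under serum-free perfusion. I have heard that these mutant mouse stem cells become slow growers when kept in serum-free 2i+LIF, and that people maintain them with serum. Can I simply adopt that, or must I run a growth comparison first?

Yes, adopt it now. Your cells are the kind in which bench experience shows much slower growth over long serum-free culture, although the cause is unknown. Serum is a workable default, without having been shown superior to alternatives.

Keep the mutants on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. Your brief serum-free recordings can go ahead. Because serum's influence may outlast its removal, treat the parental controls identically, and switch both to serum-free medium at least one day before loading the chambers.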